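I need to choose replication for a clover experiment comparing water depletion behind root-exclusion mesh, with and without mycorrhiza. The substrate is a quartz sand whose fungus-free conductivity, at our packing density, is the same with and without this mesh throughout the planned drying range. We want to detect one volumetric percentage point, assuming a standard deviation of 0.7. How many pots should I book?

A power calculation is only useful if the contrast means what I think, and this one is measured across an artificial partition. Where a partition impedes controls, a treatment can shine just by bypassing it. That can happen in drying loam, which probably pulls away from mesh, leaving a break that hyphae seem to cross.

It takes a mesh that actually reduces flow, though. Ours makes no difference in this sand at any moisture we'll use, so the two baselines coincide.

I can size the experiment for plain subtraction. For 80% power at a two-sided 5% level, a one-point difference needs about nine pots per treatment. I'll book ten each to allow for losses, randomize their positions and compare depletion directly, without a mesh correction.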